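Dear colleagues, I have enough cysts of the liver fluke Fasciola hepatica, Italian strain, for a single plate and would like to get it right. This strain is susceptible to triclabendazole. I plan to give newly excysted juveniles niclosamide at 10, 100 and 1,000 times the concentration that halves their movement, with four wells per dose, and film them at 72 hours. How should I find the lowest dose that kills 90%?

In cultured juveniles of this strain, niclosamide stops all movement while most still stain as alive after three days, even around your highest dose. Films alone would greatly overestimate killing, so finish the plate with a viability stain.

Reserve replicate wells for solvent alone and for a killed control, first trying 40 µM triclabendazole for 72 hours. Straight after filming, wash the same flukes three times with phosphate-buffered saline at 37°C. Add 60 µL per well containing 0.5 µg/mL fluorescein diacetate, which turns green with enzyme activity, and 4 µg/mL propidium iodide, which stains membrane-damaged cells red. Incubate for 20 minutes at 37°C in darkness and image both channels.

Solvent controls must be green and killed controls red. Fix the stain if they fail or the colours are unclear. Count green-only flukes as viable and red-only flukes as dead, listing ambiguous ones separately. Whether still, green flukes eventually recover is unsettled.

Report the films as motility inhibition, and credit only deaths exceeding the solvent control across replicates. If no dose kills 90%, report that this level was not reached.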